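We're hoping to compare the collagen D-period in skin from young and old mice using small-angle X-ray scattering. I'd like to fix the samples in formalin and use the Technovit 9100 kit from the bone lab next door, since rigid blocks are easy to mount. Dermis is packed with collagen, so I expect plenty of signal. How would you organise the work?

Hold off on embedding the collection. In fixed muscle, that resin erases collagen's D-period peaks while the fragile myofibril peaks persist, shifted. The evidence is scant and doesn't cover skin, but don't assume tough dermis is safe.

From one mouse, scan fresh skin, skin taken up to the embedding step, and embedded skin, using a wide q range and your intended thickness and exposure. Peaks lost along that series reflect processing and say nothing about age or collagen content.

For the age comparison itself, measure unembedded, formalin-fixed skin sealed against drying.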